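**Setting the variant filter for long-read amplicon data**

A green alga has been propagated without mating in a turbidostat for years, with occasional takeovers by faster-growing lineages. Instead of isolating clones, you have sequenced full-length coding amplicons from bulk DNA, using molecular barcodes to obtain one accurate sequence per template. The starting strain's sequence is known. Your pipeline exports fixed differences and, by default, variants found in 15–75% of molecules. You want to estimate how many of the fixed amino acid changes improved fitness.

**Action.** Recover the unfixed variants above 75% before estimating anything. In a clonal culture, sweeps also fix mildly damaging passengers. The default filter hides their signal and tends to inflate the adaptive count.

**Diagnosis.** Bin variants as low (under 15%), medium (15–75%) or high (over 75%). In each bin, R is the replacement count divided by one plus the silent count. WA (replacement) and WS (silent) are means of i × (variants carried by i molecules), with empty values of i included.

Calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Bootstrap whole molecules for intervals.

- With sweeps and clearly positive D1, suspect hitchhiking and pool medium with high.
- With D1 around zero, D2 negative and D3 positive, clonal interference favours medium alone.
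- With D2 strongly negative and D3 non-positive, background selection can depress both estimates regardless of D1. Consider asymptotic McDonald–Kreitman extrapolation.

**Calculation.** Subtract silent fixations × R(chosen window) from replacement fixations. These rules rest on constant-size, fully linked simulations, so show how much your answer changes between windows.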